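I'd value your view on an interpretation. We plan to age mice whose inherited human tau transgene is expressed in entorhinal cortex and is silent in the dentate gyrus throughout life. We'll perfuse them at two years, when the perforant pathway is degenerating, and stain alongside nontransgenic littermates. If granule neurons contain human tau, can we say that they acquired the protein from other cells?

You'll be looking downstream of dying cells, and whatever escapes from damaged tissue can imitate a specific kind of spread. When tau is delivered by AAV, degenerating terminals probably release vector, so target neurons may manufacture the protein. Reporter-only controls miss this because they cause no degeneration.

That route needs vector particles, however, and your mice inherit their transgene. Their terminals have no vector to release. With the gene silent in granule neurons, human tau there must have been made elsewhere. Run the usual comparison, confirm that the signal lies inside cell bodies and is absent from littermates, and report it as protein acquired from other cells.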